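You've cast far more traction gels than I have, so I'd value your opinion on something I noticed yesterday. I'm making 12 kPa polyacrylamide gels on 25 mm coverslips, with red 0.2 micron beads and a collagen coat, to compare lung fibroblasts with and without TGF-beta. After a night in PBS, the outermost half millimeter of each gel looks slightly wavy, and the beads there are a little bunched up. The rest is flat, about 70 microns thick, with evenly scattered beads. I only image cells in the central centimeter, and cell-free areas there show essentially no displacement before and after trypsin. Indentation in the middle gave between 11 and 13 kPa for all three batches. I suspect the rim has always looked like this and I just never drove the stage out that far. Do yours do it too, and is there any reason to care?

I don't cast gels myself, but a narrow wavy rim is common with this kind of gel, and there's no reason to worry about yours. Polyacrylamide swells in PBS, and because it's bonded to the glass, the middle can only expand upward, while the free edge can also bulge sideways and wrinkle. Oxygen also inhibits polymerization at the perimeter, leaving it softer and less even. Either can bunch the beads.

Mechanical edge effects fade over a few gel thicknesses, so a few hundred microns in your case, and your imaging area is about 7 mm inside the rim. More to the point, the center is flat, its stiffness is reproducible, and cell-free regions stay put after trypsin. Those are the checks that matter, so I'd keep the protocol as it is and use these batches.

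I'd only revisit it if the waviness started spreading inward or the edge lifted off the glass, in which case fresh silane and glutaraldehyde would be the first thing to try.

For the comparison itself, TGF-beta-treated fibroblasts can be slow to let go in trypsin, so confirm that each cell has fully detached before taking the relaxed image. A leftover attachment would make you underestimate traction in the very group you expect to pull hardest.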